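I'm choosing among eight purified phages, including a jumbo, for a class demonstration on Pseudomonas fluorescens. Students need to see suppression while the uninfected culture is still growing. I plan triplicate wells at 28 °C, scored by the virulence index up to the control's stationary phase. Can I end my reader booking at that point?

The usual worry would be other antibacterial agents in crude lysates, but your stocks are purified. More interesting is the cutoff, since a short wait can disguise a slow success as a failure. In yeast that have stopped growing, for instance, a dye takes hours to reach the digestive compartment, and an early look gives a false picture. Similarly, certain jumbo phages lyse only after the control plateaus, so host range screens need 24 hours.

That misleads only when you want eventual capacity, though. You want speed, which is what the conventional index rewards, and a late lyser would rightly lose. End the booking once the controls have plateaued, and rank the phages as planned.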